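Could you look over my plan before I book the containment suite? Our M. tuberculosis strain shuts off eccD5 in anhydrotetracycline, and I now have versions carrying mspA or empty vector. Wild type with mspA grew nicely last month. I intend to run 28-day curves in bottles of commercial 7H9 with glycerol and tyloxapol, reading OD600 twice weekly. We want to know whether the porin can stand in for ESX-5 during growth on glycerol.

Change the broth first, or you will probably underestimate rescue. Commercial 7H9 supplies about 4 µM copper and 3.5 µM zinc, and either can inhibit an eccD5 knockdown carrying MspA. A copper-free version would therefore still mislead you. Your healthy wild type offers no assurance, because the conditional strain can be sensitive even without repression.

Prepare the base yourself with 0.5% glycerol and 0.01% tyloxapol, leaving out copper, zinc, iron, albumin and Tween. Everything will grow more slowly, so compare only within this medium. If growth is too weak, return ferric ammonium citrate at 40 mg/L, since iron is tolerated.

Pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, start at OD600 0.01 and replenish the drug weekly. Include both plasmids in both backgrounds, with and without drug, under matched antibiotics. Add single-metal bottles too, as this sensitivity is known from only one strain.

Call it rescue if the repressed porin strain matches unrepressed controls while repressed vector and glycerol-free cultures stay inhibited. Then verify EccD5 depletion and retention of the lipid PDIM.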